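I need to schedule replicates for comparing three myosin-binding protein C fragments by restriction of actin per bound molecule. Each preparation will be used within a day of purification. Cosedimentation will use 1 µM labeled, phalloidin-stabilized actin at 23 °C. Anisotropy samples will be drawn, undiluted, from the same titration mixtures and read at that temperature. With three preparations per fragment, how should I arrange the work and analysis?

Ageing in storage is the obvious scheduling worry, but nothing will be kept beyond a day. More consequential is that one assay supplies the denominator for another, because a bias there would recur in every replicate. Apparent binding constants carried to more dilute actin can overstate one fragment's occupancy about twofold while serving well for another, giving a reproducible but false difference per molecule.

That requires a change of conditions between the assays, and I have none. Centrifuge and spectrometer receive the same mixtures at the same temperature, so each fragment's occupancy is measured just where I need it.

The ordinary design will do. I'll book three sessions, each with one fresh preparation of every fragment, and rotate their order. I'll pair each anisotropy series with its own binding curve, fit the preparations separately, and report the mean and spread.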